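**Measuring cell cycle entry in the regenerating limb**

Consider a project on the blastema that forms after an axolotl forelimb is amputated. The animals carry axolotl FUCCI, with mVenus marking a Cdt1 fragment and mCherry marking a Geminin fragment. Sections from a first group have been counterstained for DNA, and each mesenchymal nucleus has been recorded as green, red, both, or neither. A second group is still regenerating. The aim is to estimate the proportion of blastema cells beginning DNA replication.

A quick tally that equates two colors with G1/S would overstate that proportion by including cells about to divide. The Cdt1 probe reappears late in the cycle, making nuclei double-positive again at G2/M and through mitosis. The existing sections therefore support only the label "G1/S or G2/M."

Replication history distinguishes the groups, provided that labeling reaches back far enough. A short EdU pulse marks neither, since one has yet to replicate detectably and the other has finished. Treat the second group of animals as follows.

1. Supply EdU for a period ending at fixation. It should exceed G2 plus M without allowing labeled daughters to reach their next G1/S. The spinal cord value for G2 plus M, about nine hours, is only a starting guide for limb.
2. Count mitoses first, using condensed chromatin.
3. Classify the other nuclei. Green alone indicates G0/G1, red alone indicates S/G2, and both indicates a transition. Leave colorless nuclei unassigned, and investigate silencing or signal loss if they are common.
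4. Confirm that mitoses and most red-only nuclei carry EdU and that green-only nuclei essentially do not. Extend the pulse if mitoses lack label, and reduce it if many green-only nuclei have it.
5. Assign unlabeled transition nuclei to G1/S and labeled ones to G2/M.
6. Multiply the double-positive fraction by its EdU-negative share to obtain the G1/S fraction.

The correction may be small during a synchronized wave of S phase entry, but its size in limb is not established and cannot be borrowed from spinal cord. Any claim of synchrony also needs a time course, with a transient double-positive peak as G0/G1 falls and before S/G2 and mitosis rise.

Laboratories have had mixed results with this pattern. Test it by tracking live blastema cells from one division to the next.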